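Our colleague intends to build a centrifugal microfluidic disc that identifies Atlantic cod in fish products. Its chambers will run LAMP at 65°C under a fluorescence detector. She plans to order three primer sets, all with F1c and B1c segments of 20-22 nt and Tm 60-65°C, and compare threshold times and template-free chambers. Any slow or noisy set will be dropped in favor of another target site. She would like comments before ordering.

Add inner primers with shortened F1c and B1c stems, and test them before dropping any site. All three proposed sets sit in the same narrow design range, and LAMP is often faster or cleaner below it. Stems of 16-18 nt reach threshold about a quarter sooner, although removing background can take further trimming and cost some speed.

For the most promising set, cut both stems from their 5′ ends to give pairs at 18, 16, 14 and 12 nt. Retain the full-length pair as the reference, and leave the remaining primer sequences, concentrations, mix and disc program alone. Compute a nearest-neighbor Tm for each stem by itself, and focus on those of 12-17 nt above 45°C. One shortened pair is not enough, because the optimum shifts between sets. Some gain no speed, some never become clean, and some acquire background at certain lengths.

Load replicate positive chambers and three or four template-free chambers per pair, and read them for 90 minutes. Judge background by the worst chamber, and advance the fastest pair for which it is minimal. If none passes, extend the series to Tm 35-40°C, watching for marked slowing near 10 nt.

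The evidence for trimming covers one gene, supplied as thousands of plasmid copies in a guanidine-supplemented mix, and it does not settle the effect on detection limit. She should therefore compare the chosen and full-length pairs directly on the disc with cod DNA. Each needs three strong positives, eight negatives and eight replicates at the lowest input that the full-length pair usually picks up. Because background can resemble detection, she should recover the low-copy products away from the setup area and run a gel. Genuine products form ladders, whereas spurious ones usually smear.

If the shortened pair improves speed or background and detects as frequently, she should confirm it with 20 negatives and a replicated dilution series in fish extract. If not, she should retain an adequate original or move to the next site.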